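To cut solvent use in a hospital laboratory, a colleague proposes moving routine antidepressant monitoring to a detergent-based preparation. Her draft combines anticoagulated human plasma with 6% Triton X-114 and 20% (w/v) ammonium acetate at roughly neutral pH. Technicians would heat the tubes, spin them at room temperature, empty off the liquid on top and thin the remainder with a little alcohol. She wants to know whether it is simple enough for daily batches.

It will be, if she halves the salt. At 20%, the detergent phase can float on a dense aqueous layer while another covers it. A technician emptying off the top would keep the bottom layer along with the drug extract. Each millilitre of mixture provides only around 100 µL of extract, so even 10 µL of stray liquid swells it by a tenth.

At 10%, the detergent collects under a single aqueous layer and one pour is enough. She gives up about a tenth in average recovery, and can gain roughly a third by bringing that mixture to around pH 10.

If some drug really needs extra salt, she should run spiked plasma and count the layers before anyone pours. With the viscous phase in the middle, my first bet would be to decant and then pull the bottom liquid out with a microsyringe. I'd want retained volume, recovery and matrix effect with and without that step, next to a 10% tube, before teaching it to staff.

For daily batches, she should specify 10% salt, alkaline conditions and decanting.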